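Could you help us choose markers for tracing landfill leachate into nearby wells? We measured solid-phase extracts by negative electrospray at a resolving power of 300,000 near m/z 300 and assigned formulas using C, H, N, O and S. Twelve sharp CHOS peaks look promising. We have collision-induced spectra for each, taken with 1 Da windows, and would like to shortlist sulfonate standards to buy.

First, test those twelve formulas against losses containing phosphorus, chlorine and fluorine, before any software removes fragments that disagree with them. Your peaks are about 1 mDa wide, so different compositions can merge into one sharp signal. Accepting only subformulas would conceal this, and you could buy standards for the wrong chemistry.

1. Export all fragments, including unassigned ones, and recalibrate on CO₂ and H₂O losses.
2. Calculate precursor m/z minus product m/z for every singly charged pair in each window, using measured values.
3. Compare these, initially at ±0.2 mDa, with a large negative-mode loss library that includes HCl (35.9767), HF (20.0062) and HPO₃ (79.9663).
4. Tally the matches that fit and contradict each formula. Estimate chance matching with decoy losses and different tolerances.
5. Wherever the excluded elements recur above chance, repeat the assignment with them allowed.

This approach has had limited testing, so check suspects at higher resolution or look for ³⁷Cl at +1.9970 Da. Buy standards first for candidates that fragment well and whose losses agree with their formulas.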